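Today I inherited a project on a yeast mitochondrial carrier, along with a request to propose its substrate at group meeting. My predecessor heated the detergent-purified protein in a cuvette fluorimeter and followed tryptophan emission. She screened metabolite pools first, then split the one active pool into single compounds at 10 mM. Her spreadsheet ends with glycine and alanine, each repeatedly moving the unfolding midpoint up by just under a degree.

I notice that she only ever varied the compounds. These two can add roughly 0.5–1°C nonspecifically at 10 mM, so repeatable, similar hits among silent pools cannot tell me what this carrier recognizes. I need phosphate, dicarboxylate and oxoglutarate carriers melted beside ours in matching solutions, with each amino acid at 0, 10 and 50 mM. I'll subtract each protein's baseline and pursue transport only if ours clearly stands out. Evidence on this background is limited, which is another reason to measure it here. For now, I have no convincing substrate to propose.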